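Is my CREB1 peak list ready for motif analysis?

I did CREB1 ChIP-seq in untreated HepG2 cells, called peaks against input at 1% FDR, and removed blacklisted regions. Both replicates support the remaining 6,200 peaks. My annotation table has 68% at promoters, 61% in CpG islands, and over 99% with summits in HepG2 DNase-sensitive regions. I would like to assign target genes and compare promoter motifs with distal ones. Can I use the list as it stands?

Yes. Extra filtering matters when a factor that binds open DNA has a sizable share of peaks in closed chromatin. Even at 1% FDR, that share can be a quarter or more. Such peaks are mostly distal and tend to fail ChIP-qPCR, so you would keep only those overlapping accessible regions.

Your table, however, already places virtually every summit in DNase-sensitive chromatin from the same cells, so there is essentially nothing to remove. Assign targets from the full list, extract about 250 bp around each summit, and search promoter and distal sequences separately.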